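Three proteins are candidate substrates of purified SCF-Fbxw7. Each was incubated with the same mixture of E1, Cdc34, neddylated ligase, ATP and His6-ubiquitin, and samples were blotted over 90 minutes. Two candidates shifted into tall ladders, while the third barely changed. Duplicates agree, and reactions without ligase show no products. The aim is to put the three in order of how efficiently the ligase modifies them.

A substrate molecule leaves the unmodified band when it receives its first ubiquitin. For an unsaturated band of intensity U, conversion is therefore C(t) = 1 − U(t)/U(0). Antibody sensitivity cancels in this ratio, as it does not in ladder brightness. The initial slope, minus the slope without ligase, gives the rate.

Let v be that rate with untagged ubiquitin. With His6-ubiquitin, we observe f × v, where f is the tag's effect. Comparing substrates A and B gives:

Observed ratio = (fA/fB) × (vA/vB).

A shared mixture cancels the tag only if fA equals fB. Yet His6 can strongly suppress one substrate while sparing another. Duplicates reproduce the same f, and a positive control says nothing about another protein's f.

It follows that all three candidates should be ranked using untagged ubiquitin, where f is 1 by definition. Evidence for unequal effects is qualitative and confined to one ligase, so no correction factor exists. To measure your own, run both ubiquitins at equal concentrations, changing nothing else, and divide each candidate's tagged rate by its untagged rate.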